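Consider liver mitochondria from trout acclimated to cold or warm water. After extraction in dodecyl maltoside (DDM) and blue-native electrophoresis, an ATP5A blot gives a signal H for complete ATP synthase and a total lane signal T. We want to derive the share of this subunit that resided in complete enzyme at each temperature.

Reporting H/T could understate assembly, because Coomassie G-250 can dislodge F1 from Fo. If the true share is A and the dye splits a fraction d, then H = TA(1 − d), giving H/T = A(1 − d).

The effect is known only qualitatively, so d cannot be supplied or assumed equal between groups. Swapping detergents leaves it unknown. Omitting the dye makes it zero.

Therefore use high-resolution clear-native PAGE, replacing all Coomassie with 0.05% deoxycholate and 0.02% DDM in the cathode buffer. H/T then approximates A. Running one extract both ways tests whether d matters.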